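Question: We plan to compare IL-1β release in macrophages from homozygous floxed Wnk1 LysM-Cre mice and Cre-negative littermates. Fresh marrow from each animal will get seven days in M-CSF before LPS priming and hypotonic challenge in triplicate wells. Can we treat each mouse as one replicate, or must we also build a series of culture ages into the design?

Best answer: Your cells divide while carrying a deletion, and when a defect is costly, cells without it can take over before the assay. Hamster cultures meant to lack heparan sulfate, for example, can become dominated within weeks by cells of unknown origin that make the sugar.

That requires the intended cells to fare badly under your conditions. Wnk1 nulls do appear to be selected against when inflammasome-competent immortalized macrophages are cloned, probably dying by pyroptosis, which is why stable knockouts are made in lines lacking NLRP3, ASC or caspase-1. But yours are primary cells, briefly cultured and never cloned, and primary nulls made this way are viable.

LysM-Cre deletion is a working route for keeping the inflammasome intact, so skip the age series. Process littermates together, average each triplicate, and count each mouse once.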